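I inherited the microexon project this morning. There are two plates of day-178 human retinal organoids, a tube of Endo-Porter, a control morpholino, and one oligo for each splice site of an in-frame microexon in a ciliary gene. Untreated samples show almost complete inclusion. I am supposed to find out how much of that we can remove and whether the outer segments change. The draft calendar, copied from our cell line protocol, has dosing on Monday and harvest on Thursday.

Each band will reflect a mixture of mRNA made before and after the oligo reached the nucleus. In dense tissue, that mixture could shift slowly, and these cells no longer divide to dilute a stable morpholino. The explanation is unproven, but I should expect skipping to grow through the first month. Thursday could show almost nothing even if the oligo is good.

So the calendar is the main thing to change. I will harvest on days 7, 14, 21 and 28, comparing one dose with doses on days 0, 7, 14 and 21. My rough hopes for the final harvest are a third and a bit over half, respectively. Support for those numbers is slim, so my own curve gets the last word.

First I need a quick concentration series to pick between the acceptor and donor oligos. High concentrations may help rank them, but lactate dehydrogenase release will decide what I actually use. That probably means 10 µM, since damage tends to begin around 25 µM.

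Inclusion shifts with development, so both schedules need control-oligo organoids of the same age. I must also write down each medium change, because it removes free oligo.

For every sample I will compute 100 × skipped / (skipped + full-length). As inclusion starts nearly complete, qPCR should show a similar percentage drop in the exon-containing form, provided total transcript holds steady.

If day 7 disappoints me, I will leave the concentration alone and keep going. If day 28 is highest, I cannot call it the peak, so I will save spares for later.

Outer segment imaging goes in at week four. I also want protein measurements and a knockdown of all isoforms, since shorter segments might simply reflect less protein, even with normal total mRNA.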